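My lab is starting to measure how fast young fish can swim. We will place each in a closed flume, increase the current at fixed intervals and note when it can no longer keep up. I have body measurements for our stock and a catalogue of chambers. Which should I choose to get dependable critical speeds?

Estimate your largest fish's cross-section as π × depth × width / 4. Choose a chamber with about fifty times that cross-sectional area, giving 2% blockage. Failing that, exceed twenty times, keeping below 5%. That ceiling is a precaution based on limited evidence, so check it with similar fish in a 2% chamber.

Avoid settling for the familiar 10% allowance plus tail clearance. Near that limit, faster water around the body and a restricted swimming style can take roughly a fifth off critical speed, and most of that deficit survives the standard correction.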